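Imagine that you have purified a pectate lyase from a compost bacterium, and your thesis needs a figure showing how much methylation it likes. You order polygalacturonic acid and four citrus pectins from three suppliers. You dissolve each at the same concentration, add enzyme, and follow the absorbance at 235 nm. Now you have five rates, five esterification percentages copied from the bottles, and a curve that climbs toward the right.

Those bottles came from three suppliers, and nobody has measured how long the chains are. Processing breaks pectin to different extents, and many lyases run faster on shorter material. Size can outweigh methylation as a predictor, so one degraded product could create your whole upward trend.

Here is what you do. Expand to about fifteen pectins, keeping polygalacturonic acid and including different products of similar methylation. Leave out rhamnogalacturonans, which have another backbone. Use size-exclusion chromatography with pullulan standards to obtain each apparent number-average molecular weight, Mn, watching for broad or low-mass peaks.

Next, measure galacturonic acid, GalA, colorimetrically. Saponify, then measure methanol and acetate. Their molar percentages relative to GalA are the degrees of methylation and acetylation, DM and DA. Take initial rates at 0.5 mg/mL, pH 8 and 1 mm calcium, meaning one millimolar.

Turn each predictor into a z score by subtracting its mean and dividing by its standard deviation. Then fit:

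rate = b0 + b1·zDM + b2·zDM² + b3·zMn + b4·zGalA + b5·zDA

The square permits a peak at intermediate methylation. Compare the size and methylation effects, remembering that the size relationship is correlational and your enzyme may lack it. Confirm that DM and Mn are not strongly correlated, and refit without each pectin in turn. If substrates are scarce, drop DA first, especially below about 4%. Extra wells are not extra substrates, so with only five bottles, just compare those of similar size.

Now for concentration. Methylation can move Km tenfold while moving Vmax far less, so a preference may disappear or reverse as you add substrate. Assay three similarly long pectins, near 0, 55 and 80% DM, from 0.01 to 2 mg/mL. Fit v = Vmax·S/(Km + S), and compare Km and Vmax/Km. Without an approach to saturation, report only the initial slope. A downturn may mean calcium is thickening the solution.

Finally, plot activity against measured DM, showing each Mn and the concentration. Claim only a preference that survives size adjustment and agrees with the kinetics. How the methyl groups are arranged remains unresolved.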